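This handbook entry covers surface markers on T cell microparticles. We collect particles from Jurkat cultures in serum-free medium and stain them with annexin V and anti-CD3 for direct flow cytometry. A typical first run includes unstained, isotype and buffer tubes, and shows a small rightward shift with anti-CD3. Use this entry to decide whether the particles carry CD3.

1. Confirm that a B cell line and a monocytic line lack CD3, and make several particle preparations exactly as for Jurkat. These are the essential reference, because antibody can stick to antigen-free particles and exceed both isotype and buffer controls.
2. Stain equal particle amounts with filtered, titrated anti-CD3. Match clone, fluorochrome and concentration, since each affects sticking.
3. Run CD41 on platelet microparticles to show that the assay detects a real marker.
4. Analyze annexin V-positive and annexin V-negative events separately, as their staining may differ.
5. Lyse an aliquot with 0.05% Triton to distinguish vesicles from protein complexes. This cannot prove specificity, because nonspecifically stained vesicles also dissolve.
6. Subtract negative particle fluorescence from Jurkat particle fluorescence. Record detection only when the difference consistently exceeds the spread among negative preparations.
7. Otherwise, record "no specific staining detected", since small or dim vesicles may be missed. Check weak or important findings by immunogold electron microscopy.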